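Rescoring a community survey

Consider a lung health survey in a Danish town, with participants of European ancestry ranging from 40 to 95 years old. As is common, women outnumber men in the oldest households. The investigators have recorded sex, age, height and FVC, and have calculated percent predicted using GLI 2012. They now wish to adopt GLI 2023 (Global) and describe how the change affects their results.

One might expect a pooled prediction to fall between the ancestry-specific ones, raising every participant's percentage. However, GLI 2023 was newly fitted, and the older equations set no limits on it. Its group weights do not vary with age, so Europeans, who have the largest predicted volumes, still dominate the oldest data. The curve seems to absorb this as slower decline, although that explanation has not been tested by refitting.

Begin by evaluating both equations over the survey's ages and heights for each sex. Global FVC exceeds the European prediction beyond about 78 for a 163 cm woman and 91 for a 177 cm man, and sooner in taller people. Then apply this formula to each participant:

New percent predicted = old percent predicted × old prediction / new prediction.

Tabulate the changes by age and sex. Middle-aged participants gain, whereas those beyond the crossover lose, a reversal that an overall mean conceals.

Finally, repeat the analysis with GLI 2012 Other, which retains the original age trajectory. Where conclusions differ, present it alongside the recommended GLI 2023, since both rest on few very old subjects.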